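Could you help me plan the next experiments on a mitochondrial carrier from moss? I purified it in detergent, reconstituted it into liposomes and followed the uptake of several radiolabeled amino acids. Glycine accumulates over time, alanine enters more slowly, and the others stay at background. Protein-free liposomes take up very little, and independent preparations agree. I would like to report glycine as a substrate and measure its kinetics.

Your data support that assignment, so go ahead with the kinetics.

A glycine and alanine pair calls for caution when the evidence is a small rise in melting temperature. At 10 mM, both can stabilize detergent-purified carriers by up to about a degree regardless of substrate, and such hits need checking on unrelated carriers. You measured entry into vesicles, however, so your conclusion does not depend on stabilization.

1. Run a short time course to find the interval over which glycine uptake is linear.
2. Measure initial rates at concentrations spanning the apparent Km, keeping the internal solution constant.
3. Subtract uptake by protein-free liposomes at each concentration, and normalize to the amount of incorporated carrier.
4. Fit v = Vmax[S]/(Km + [S]), and estimate uncertainty from separate reconstitutions.
5. Repeat with alanine, and compare Vmax/Km for the two compounds.

It is also worth comparing empty vesicles with vesicles preloaded with unlabeled glycine, since many mitochondrial carriers work by exchange. State the internal conditions when you report the constants.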